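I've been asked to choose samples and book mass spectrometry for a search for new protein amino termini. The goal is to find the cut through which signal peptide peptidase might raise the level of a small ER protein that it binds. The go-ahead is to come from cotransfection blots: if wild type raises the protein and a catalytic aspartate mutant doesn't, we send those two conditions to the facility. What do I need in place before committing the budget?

The whole purchase assumes that the increase needs a cut, and the planned blot can't establish that. Worse, an active protease will cut things regardless, so we could get a convincing list of irrelevant candidates.

I'm thinking of SPPL2c coexpressed with Frey. Either aspartate mutation kills cleavage, reduces binding and prevents the rise in Frey. An inactive PAL-motif mutant still gives the rise. My own guess is that the aspartates grip Frey in the catalytic center and protect it from being degraded, but the control I need doesn't depend on my being right. Nor can I predict whether our enzyme follows its relative, so I'll find out while it only costs a few blots.

The essential job is to make an inactive version with both aspartates untouched. I'll begin with the PAL motif in transmembrane segment nine. If that mutant still cuts a known substrate, I'll need another substitution.

Next I'll transfect vector, wild type, the aspartate mutant and the PAL mutant on several separate days, with DNA adjusted for similar protease levels. Each time I'll blot the ER protein, the known substrate and the protease.

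If either inactive mutant raises the ER protein, there is no required cut to find, and the money should go toward binding and turnover experiments.

If neither does, I'll compare binding by co-immunoprecipitation, using an active mutant altered beside an aspartate and a related ER protease as controls. Weakened binding would leave the result ambiguous. Preserved binding would make proteolysis the better reading and justify the search.

I'll order the mutagenesis primers today, and book the facility only if both inactive mutants still bind the protein and fail to raise it.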